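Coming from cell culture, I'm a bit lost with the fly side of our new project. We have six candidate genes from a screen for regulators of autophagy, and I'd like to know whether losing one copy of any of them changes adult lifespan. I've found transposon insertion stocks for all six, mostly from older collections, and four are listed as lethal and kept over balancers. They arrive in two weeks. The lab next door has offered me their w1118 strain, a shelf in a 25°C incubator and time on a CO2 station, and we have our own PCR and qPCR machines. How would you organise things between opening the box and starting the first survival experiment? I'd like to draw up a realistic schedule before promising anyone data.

Allow about four months before starting survival experiments, and another three for results. Most of the wait is backcrossing, because genetic background can shift lifespan more than your genes will.

1. Before delivery, arrange food, practise sexing and virgin collection, and check each insertion's marker. Mini-white can be followed by eye in w1118, but rosy or yellow markers generally mean PCR genotyping. Check chromosomes too, since X-linked heterozygotes must be female.
2. In weeks 1 to 3, quarantine the stocks, inspect for mites, make backups and confirm each insertion by junction PCR.
3. In weeks 3 to 15, backcross to w1118 for at least six generations, at about two weeks each. Drop the balancer in the first cross, then use virgin carrier females, since males don't recombine. Include one cross with w1118 females early on to match the cytoplasm. If eye shades differ at the same age and sex, a hidden second insertion may be separating out. Yours could be the paler one, so breed each shade separately and choose by junction PCR, as both may be lethal. Continue until each line gives one shade, and genotype all finished lines again.
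4. Meanwhile, check transcripts by qPCR, as insertions aren't necessarily nulls. Heterozygotes may drop by well under half, so use about six biological replicates. Order another allele if confirmed carriers show no reduction.
5. In weeks 16 to 18, rear flies at matched density, comparing carriers with non-carrier siblings. Let them mate for two days, then separate the sexes.

Aim for 100 to 150 flies per genotype and sex, 15 to 20 per vial, transferring without CO2 and scoring three times weekly. That's well over 100 vials, so stagger the genes or start with one sex. Promise preliminary data at eight months, and confirm hits with an independent allele.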